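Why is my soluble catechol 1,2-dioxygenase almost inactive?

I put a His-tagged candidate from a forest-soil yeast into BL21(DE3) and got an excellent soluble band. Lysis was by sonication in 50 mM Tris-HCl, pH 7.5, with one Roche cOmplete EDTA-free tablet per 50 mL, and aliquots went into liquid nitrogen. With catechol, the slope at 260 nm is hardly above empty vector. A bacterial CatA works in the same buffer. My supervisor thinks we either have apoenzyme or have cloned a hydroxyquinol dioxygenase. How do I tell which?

Remake the lysate without the tablet before pursuing either idea. That cocktail can cost a yeast catechol dioxygenase more than nine tenths of its activity, and liquid nitrogen can destroy the rest. Your bacterial control may simply be less sensitive. These effects are documented for one enzyme and the responsible ingredient is unknown, so check yours directly.

1. Log the existing result as "inconclusive, inhibitor interference suspected." Do not count on desalting to rescue the aliquots, because reversibility is unknown.

2. Split a fresh pellet and lyse it cold near pH 7.5, half with cocktail and half without. Avoid EDTA, and keep nickel, zinc and polyethylene glycols out of the assay, since they can also inhibit.

3. Assay promptly without freezing. Even at 4°C, crude activity can halve in a day. Follow 260 nm with about 0.5 mM catechol in 50 mM Tris-HCl, pH 7.5, at 20-25°C, alongside empty-vector and known-active controls.

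4. Subtract the empty-vector slope and calculate U/mL = (absorbance change per minute × assay volume) / (16.8 × path length in cm × sample volume). Use the same units for both volumes.

5. Add cocktail to some inhibitor-free lysate at your original dose and exposure time. If activity appears without it and drops on addition, you have confirmed interference. Score the gene functional and retest any earlier negatives.

6. If you see proteolysis, test individual inhibitors in the same way, or purify promptly by metal affinity, which can preserve nearly all the activity. Desalt and store at 4°C, where purified enzyme can last for weeks.

7. If fresh, inhibitor-free material is still inactive, investigate iron loading, tag placement and other substrates. Poor loading remains possible, but extra iron does not necessarily help, and 1 mM ferrous sulfate can roughly halve the rate of an active enzyme. Hydroxyquinol cleavage alone would not prove misannotation either, because a catechol dioxygenase can cleave both substrates comparably well.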